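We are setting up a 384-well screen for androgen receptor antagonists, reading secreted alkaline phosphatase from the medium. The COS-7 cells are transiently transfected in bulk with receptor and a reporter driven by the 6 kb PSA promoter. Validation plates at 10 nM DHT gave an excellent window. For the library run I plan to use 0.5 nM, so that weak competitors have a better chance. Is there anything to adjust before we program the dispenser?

Titrate DHT on this exact reporter before lowering the dose. Promoters can demand far more hormone than receptor affinity implies, whichever enzyme reports their activity. PSA can fall from strong induction at 10 nM to almost none at 1 nM, leaving nothing to inhibit at 0.5 nM. Reports vary between labs, so check vehicle and 0.5, 1, 2, 3, 5, 10, 30 and 100 nM in your plates. Choose a submaximal dose with a reliable window. If you need around 1 nM or less, pilot a tandem hormone response element reporter instead.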